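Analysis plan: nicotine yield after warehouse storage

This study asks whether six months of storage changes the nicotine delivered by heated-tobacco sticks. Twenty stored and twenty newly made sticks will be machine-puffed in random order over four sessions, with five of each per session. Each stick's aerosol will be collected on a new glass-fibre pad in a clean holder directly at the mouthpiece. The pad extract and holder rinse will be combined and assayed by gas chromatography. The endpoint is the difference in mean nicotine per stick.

Each value arises from trapping one stick's aerosol as it leaves the mouthpiece and dissolving the catch for assay. Position in the sequence would be a concern if nicotine had to cross shared tubing and a filter to reach an online analyser. There, accumulating condensate can make successive readings lower and later, and only the earliest sticks after cleaning may be reliable. Here every stick has its own pad and clean holder, and the deposit is itself the sample. No shared deposit builds up ahead of collection, so all sticks will be eligible, whatever their position.

Yield will be calculated as blank-corrected extract concentration multiplied by total extract volume and any dilution factor, using internal-standard calibration. Exclusions will be limited to documented faults, such as a leak, a torn pad or an incomplete heating cycle.

We will fit a linear model with storage group as the factor of interest and session as a block. We will report each group's mean and standard deviation, together with the stored-minus-new difference and its 95% confidence interval.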